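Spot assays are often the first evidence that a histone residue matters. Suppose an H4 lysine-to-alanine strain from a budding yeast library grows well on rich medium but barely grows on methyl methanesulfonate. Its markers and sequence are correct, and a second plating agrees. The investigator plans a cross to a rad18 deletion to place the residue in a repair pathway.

The sensitivity must first be shown to belong to the allele. Replating retests the same stock, and neither markers nor histone sequence reveal mutations elsewhere or a doubled genome. On rebuilding, a striking sensitivity may disappear, or a healthy mutant may prove sick without any drug.

Before crossing, run flow cytometry with haploid and diploid standards. A diploidized stock mates normally, but the resulting triploid gives dead spores that can pass for synthetic lethality.

Next, transform the marked allele into a fresh haploid in which a different marker replaces one H3-H4 locus and the other remains intact. Identify transformants that have exchanged markers, verify them by flanking PCR and sequencing, and cross in the second locus deletion. Construct the wild-type control the same way. Confirm ploidy, freeze promptly, and spot several independent isolates with and without the drug.

Sensitivity that recurs and segregates with the allele can be assigned to the substitution, and those isolates can enter the rad18 cross. Many library phenotypes may hold up, but the overall error rate is unknown, so each needs its own test.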